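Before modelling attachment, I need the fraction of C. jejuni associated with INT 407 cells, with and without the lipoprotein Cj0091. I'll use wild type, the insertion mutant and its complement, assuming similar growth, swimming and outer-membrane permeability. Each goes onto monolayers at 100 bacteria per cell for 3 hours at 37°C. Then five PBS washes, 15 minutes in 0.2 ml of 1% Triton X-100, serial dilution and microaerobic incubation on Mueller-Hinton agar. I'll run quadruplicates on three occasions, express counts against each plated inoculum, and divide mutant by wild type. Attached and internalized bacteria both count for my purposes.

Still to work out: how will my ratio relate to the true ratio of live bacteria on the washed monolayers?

The obvious reading is that the two ratios should match. Each count is the number of live bacteria on the washed monolayer multiplied by the fraction that survives lysis and forms colonies. If that fraction is the same for both strains, it cancels when I divide mutant by wild type. Using each plated inoculum also corrects for differences in dose.

What could undo this is unequal survival in Triton. Cj0091 is an envelope lipoprotein, and if losing it made the mutant easier to kill, I would mistake lost colonies for poor attachment. Complementation would not distinguish these explanations, since it would repair either defect. To create a false twofold difference, though, the detergent would have to halve the mutant's recovery relative to wild type within 15 minutes.

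That would take a substantially weakened barrier. Triton X-100 is a nonionic detergent that readily dissolves host membranes, while Gram-negative bacteria owe their tolerance mainly to the outer membrane. I am working with strains of similar outer-membrane permeability, which is the property that matters most here, and their similar growth and swimming give no hint of a general envelope defect. Lacking one lipoprotein does not in itself imply detergent sensitivity. The exposure is also short and ends with dilution. Some C. jejuni may be lost to detergent or air, but a shared loss lowers both absolute fractions and leaves their ratio alone.

The obvious reading therefore holds. My ratio should estimate the true mutant-to-wild-type ratio of live, cell-associated bacteria per bacterium added, within ordinary washing and plating error. A value of 0.25 would mean about a quarter as many attached plus internalized bacteria, and a complement near 1 would assign that difference to Cj0091. I will calculate a ratio for each occasion and carry the geometric mean of the three, with its uncertainty, into the model.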